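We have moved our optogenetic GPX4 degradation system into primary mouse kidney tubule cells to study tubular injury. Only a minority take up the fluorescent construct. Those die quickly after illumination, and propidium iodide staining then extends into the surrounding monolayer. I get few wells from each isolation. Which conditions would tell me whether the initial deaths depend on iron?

Give priority to 2,2′-bipyridyl, a chelator that readily enters cells. Deferoxamine acts mostly outside them, and with such a fast trigger it may halt the expanding injury without saving the first cells. Preincubating for hours is no dependable remedy.

Make a 100 mM bipyridyl stock in DMSO and use it at 100 µM against 0.1% DMSO. Start roughly 45 minutes ahead of illumination and do not wash it out. Photograph the construct's fluorescence first, since it disappears with GPX4. Then draw separate death curves for expressing cells and neighbors, and compare their areas across treatments. A smaller area for expressing cells supports iron dependence.

Reserve a dark bipyridyl well for toxicity and a degron-free well for light damage, and confirm that chelation leaves GPX4 degradation intact. Bipyridyl is not specific to iron, so corroborate with 3–5 µM ferrostatin-1 given before the light.

This advice rests on limited evidence, and not every lab sees the same pattern. Check it in your tubule cells with a parallel 100 µM deferoxamine well.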